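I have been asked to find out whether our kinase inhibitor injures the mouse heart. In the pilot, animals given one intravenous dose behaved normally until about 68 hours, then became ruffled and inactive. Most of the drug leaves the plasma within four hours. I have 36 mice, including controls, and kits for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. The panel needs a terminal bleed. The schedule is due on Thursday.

The usual plan would be to bleed at an hour, while exposure is high, and again when the mice look ill, but both samples could miss real injury. Damage may take hours to start, and by 68 hours the leakage may have ended while the heart remains damaged. Markers can be at their highest when the mice look fine.

First, I take my search window from the pilot, which gives me nearly three symptom-free days.

Second, I put the essential bleeds at 24 and 48 hours. These proteins clear quickly, but continued leakage can hold them up for a day or more. I need both times because labs disagree on whether troponin subsides after 36 hours or is still high at 48. With six treated and six vehicle mice per time, I can also afford a 7-hour bleed. Had signs begun near 24 hours, I would have brought that sample forward.

Third, I bleed each vehicle group at the same time and in the same way as its treated group. I will use the vena cava under anesthesia, since cardiac puncture can itself release troponin.

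Fourth, I look for agreement among the markers, trusting troponin most because skeletal muscle also supplies the other two.

Fifth, I fix some ventricle in glutaraldehyde for electron microscopy, including from any mouse euthanized for illness. Routine sections can look normal despite injury, so they cannot rescue a badly timed bleed. Neither clean sections nor a normal echocardiogram would overrule raised troponin.

These timings rest on thin evidence from a single protein agent, so I should check them for our drug. If more mice become available, I will run 2, 6, 12, 24, 36, 48 and 72 hours, as humane endpoints allow, and keep the earliest clear rise and a later elevated time. A separate sick group comes last. Any negative I report will apply only to the hours sampled.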